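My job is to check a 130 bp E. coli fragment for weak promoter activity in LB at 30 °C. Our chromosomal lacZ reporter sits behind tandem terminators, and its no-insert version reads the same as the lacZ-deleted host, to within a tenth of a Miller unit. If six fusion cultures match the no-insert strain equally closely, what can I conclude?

I'd be interpreting a tie with a control, which misleads when the control supplies signal that the sample has lost. In some reporters an insert lowers background, a weak promoter fills the gap, and the fragment looks dead.

That requires some background expression to lose. Our empty reporter already reads like cells with no lacZ at all, and no insert can push enzyme production below none. There is no gap of a few units for a promoter to hide in.

I'll therefore use the no-insert strain as zero and give the difference with its confidence interval. A match would mean that the fragment drives no detectable expression in this orientation under these conditions.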